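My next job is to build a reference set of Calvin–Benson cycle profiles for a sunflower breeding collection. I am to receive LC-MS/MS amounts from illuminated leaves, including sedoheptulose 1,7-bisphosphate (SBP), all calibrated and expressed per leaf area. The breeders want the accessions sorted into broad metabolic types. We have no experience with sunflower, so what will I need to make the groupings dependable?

Each number in my table will come from extracting a piece of leaf and adding up the signal at one retention time and mass transition. Nothing in that process asks whether the material takes part in photosynthesis.

That matters for SBP. In cassava and maize, a large share can fail to pick up ¹³C from ¹³CO₂ while the rest of the cycle labels heavily, so the total can overstate the working pool. Arabidopsis and tobacco appear unaffected. I cannot tell which way sunflower goes, and standards will not tell me.

The cheap protection is to group the accessions twice with identical settings, once including SBP and once excluding it and its ratios. I lose information about SBPase in the second run, but broad types may well hold anyway.

If a type exists only because of SBP, I would need to feed those accessions and their comparators ¹³CO₂ and see whether SBP labels like its neighbours. I will give the breeders the groupings that survive both runs and flag any others as unvalidated.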